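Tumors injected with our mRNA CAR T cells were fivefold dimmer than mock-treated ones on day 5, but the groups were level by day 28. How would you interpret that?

Most likely, the CAR T cells killed part of the tumor, lost CAR expression, and the survivors regrew. That is expected from one dose of mRNA CAR T cells, since expression usually peaks within a day and is largely gone within a week. A fivefold reduction is only about 2.3 doublings, so a tumor doubling every three days recovers it in a week.

However, if both groups then grew at the same rate, the fivefold gap would persist. Something also closed it, and I would consider these explanations in order:

- The mock tumors plateaued, in size or signal. Large tumors grow more slowly, and hypoxia, necrosis and depth make bioluminescence underestimate them. Compare caliper volumes or tumor weights, and check for saturated images. If the largest controls were euthanized early, that also narrows the gap.

- Alloreactivity restrained both groups later. T cells retain their native receptors after the CAR fades, which can obscure an early difference. A vehicle arm will reveal this, and a lower dose or different donor can reduce it.

- The early signal overstated killing. Local inflammation or uneven luciferin delivery can shift a single reading, so look for the drop on consecutive scans taken at peak signal.

Start by plotting each mouse's flux on a log scale. A dip followed by regrowth while controls flatten supports transient killing plus a plateau. Antigen escape isn't needed to explain this, though it is worth staining for if repeat doses stop working.

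Next time, I would compare one dose with three doses given three to seven days apart, with matched mock injections and a vehicle arm. Image twice weekly, use time to a preset tumor burden as the endpoint, and stain spare cells daily for CAR to choose the interval. If repeated dosing still only delays growth, treat smaller tumors or include a stably transduced CAR arm to test whether duration of expression is the limit.

If instead both groups ended near background, as can happen with small flank remnants after resection, make change in log flux over days two to eight the primary endpoint, before killing by mock cells catches up.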